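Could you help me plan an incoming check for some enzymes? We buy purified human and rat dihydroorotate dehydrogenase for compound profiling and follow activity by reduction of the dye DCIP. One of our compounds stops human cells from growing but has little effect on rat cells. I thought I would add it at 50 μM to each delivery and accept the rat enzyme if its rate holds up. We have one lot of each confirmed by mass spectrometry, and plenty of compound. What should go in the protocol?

Measure the compound's selectivity on your purified enzymes before fixing the dose. A compound that spares an animal's cells can still inhibit its isolated enzyme, so your rule could reject good deliveries.

The FSP1 inhibitor iFSP1 illustrates this. It is human-specific in cells, but in the NADH/resazurin assay its IC50 is about 0.33 μM for human protein and 13 μM for mouse. Both are substantially inhibited at 30 μM, whereas about 2 μM tells them apart. I cannot say whether your compound behaves similarly, so find out as follows.

1. Fix the buffer, enzyme amount and concentrations of substrate, quinone and DCIP at your routine values, because IC50 can depend on assay conditions.
2. Titrate both confirmed lots from about 0.01 to 100 μM, as solubility allows. Keep the solvent constant and include enzyme-free blanks. These curves are the most important part of the work.
3. Divide blank-corrected rates by the solvent rate and fit fraction remaining = 1/[1 + ([I]/IC50)^h], letting the slope h vary.
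4. Set the test dose near √(IC50 human × IC50 rat). With a 40-fold window and slopes near 1, expect about 15% of the sensitive enzyme's activity and 85% of the other's to remain. If the rat curve stays flat, simply choose a dose within that range that fully inhibits the human enzyme.
5. Repeat that dose in independent runs with both references on each plate. Set acceptance ranges from those runs and confirm that they do not overlap.
6. Resolve ambiguous deliveries by full titration or intact mass. If the reference ranges overlap, rely on mass for identity.

If you retain the 50 μM well, take its limits from the curves too, allowing for any partial inhibition of rat enzyme. Calibrate any general control inhibitor separately on each species, using activity measurements, since binding affinities cannot supply those limits.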